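Small-angle X-ray scattering is meant to measure repeating distances inside materials such as muscle. After embedding in Technovit 9100 resin, however, the filament spacing can be roughly a third smaller, and collagen peaks can vanish by an unknown mechanism. Whenever a specimen is chemically prepared, the measurement includes whatever the preparation did to it.

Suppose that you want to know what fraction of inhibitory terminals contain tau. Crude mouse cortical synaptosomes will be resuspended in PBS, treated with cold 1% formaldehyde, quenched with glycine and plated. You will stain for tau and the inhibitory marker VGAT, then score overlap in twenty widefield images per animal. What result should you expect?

Overlap, like filament spacing, is being read as native after a treatment able to change it. The mechanism differs, and so does the remedy: formalin alone is preferred for measuring collagen periodicity in muscle, but formaldehyde clumps suspended synaptosomes even when used briefly and cold. Incomplete quenching is probably responsible. An inhibitory terminal lacking tau can thus borrow a neighbour's signal. Expect a fraction biased upward by an unknown amount, and use this procedure instead.

1. Minimize pelleting and delays, which aggregate even unfixed material.
2. Resuspend in ice-cold PBS, without Tris, and pass once through a 27-gauge needle.
3. Add the crosslinker EGS to 2–2.5 mM from fresh 100 mM stock in dry DMSO. Incubate for 10 minutes.
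4. Quench with 50 mM glycine, pH 7.0, for 30 minutes at 4°C.
5. Allow an hour on polylysine-coated glass. Opposite charges attach the particles without centrifugation.
6. Stain a companion coverslip for VGAT and VGLUT1. These seldom share a terminal, so frequent double positives suggest aggregates and put the tau overlap in doubt.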